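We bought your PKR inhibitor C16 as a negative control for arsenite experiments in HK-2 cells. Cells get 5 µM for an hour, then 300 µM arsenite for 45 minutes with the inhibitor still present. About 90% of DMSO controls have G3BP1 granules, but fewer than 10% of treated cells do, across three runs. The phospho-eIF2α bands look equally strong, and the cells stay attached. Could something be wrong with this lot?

Your lot is probably fine. An hour of 5 µM C16 can itself block stress granules without lowering phospho-eIF2α. Arsenite signals mainly through HRI, so your reasoning was sound, but this dose can also move nuclear RNA-binding proteins such as HuR and TIA-1 into the cytoplasm. The incoming proteins may keep mRNA released from polysomes soluble, though that link is unproven. Your dose is also well above the roughly 0.2 µM needed to inhibit PKR in biochemical assays, and C16 inhibits other kinases, including CDKs.

To check this in HK-2, stain HuR after C16 alone and with arsenite. A lower nuclear to cytoplasmic intensity ratio than in matched DMSO controls indicates relocation. Try 0.1, 0.3, 1 and 5 µM, plus 5 µM added only with the arsenite, and see whether granule loss tracks the shift. Co-stain for YB-1 or eIF3b to confirm that the granules themselves are gone, avoiding TIA-1 because its background shifts too.

If HuR stays nuclear, rerun diluted lysates with total eIF2α and an unstressed lane, in case a saturated blot is hiding partial HRI inhibition. Also give separate DMSO, C16, arsenite and combined wells 10 µg/ml puromycin for the last 10 minutes, then blot for incorporation. If C16 restores incorporation under arsenite, it is bypassing the translational arrest. If C16 alone sharply lowers it, check for stalled ribosomes with a polysome profile.

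If you still doubt the lot, compare a fresh stock with an independent batch. The same dose response would largely clear it, while a difference would warrant sending us the lot number and results.

For your negative control, 0.3 to 0.5 µM may work, provided it leaves HuR nuclear, spares arsenite granules and still blocks PKR phosphorylation after poly(I:C) transfection. If no dose does all three, use PKR siRNA or a knockout.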